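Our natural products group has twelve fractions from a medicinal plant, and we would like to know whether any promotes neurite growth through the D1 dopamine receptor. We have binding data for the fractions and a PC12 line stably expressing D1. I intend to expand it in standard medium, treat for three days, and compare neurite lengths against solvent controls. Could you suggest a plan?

Quiet the cells first. PC12 cells make dopamine and, once given D1, appear to stimulate themselves, so an active fraction could disappear against overgrown controls.

1. Expand and seed in 10 µM haloperidol, which blocks D1.
2. Rinse it away thoroughly a day later.
3. Apply fractions or solvent for 72 hours, always with 10 µM reserpine to deplete cellular dopamine. Rinsing alone lets the background return.
4. Subtract the reserpine-plus-solvent neurite length per cell from each result.

This rests on one engineered line, so first confirm that the agonist SKF81297 (10 µM) restores outgrowth under reserpine in yours.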